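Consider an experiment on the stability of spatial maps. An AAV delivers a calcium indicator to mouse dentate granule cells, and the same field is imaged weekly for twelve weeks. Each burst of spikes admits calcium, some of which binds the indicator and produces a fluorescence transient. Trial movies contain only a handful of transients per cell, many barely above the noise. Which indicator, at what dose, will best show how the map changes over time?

Most people would first pick GCaMP6s or jGCaMP8s at full titer. Their reasoning is that observed event rate = true event rate × detection probability, so detection should be maximized.

That assumes the true rate is independent of the indicator. However, a strongly expressed slow indicator can make granule cells more excitable, possibly by buffering calcium. Because these cells gate hippocampal input, generalized seizures can follow, typically 6–8 weeks after injection. The true rate therefore depends on indicator, dose and time, and better detection cannot recover the undisturbed map.

It follows that we must limit seizure risk first and improve detection second. Choose GCaMP6f, which misses more small events but rarely triggers seizures. Test dilutions in implanted mice for twelve weeks and keep the lowest usable dose.

The mechanism is uncertain and the safety evidence is sparse, so verify with 24–48 hours of weekly EEG, EMG and video alongside GFP controls. Checking only at the start and end would miss seizures that arise and subside between them. Report and analyze affected mice separately.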